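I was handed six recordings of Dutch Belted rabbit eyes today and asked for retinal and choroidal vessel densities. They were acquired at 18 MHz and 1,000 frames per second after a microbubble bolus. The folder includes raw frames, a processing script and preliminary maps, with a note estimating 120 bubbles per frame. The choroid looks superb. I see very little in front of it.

A good choroid tells me little about whether retinal bubbles survived processing. The script keeps 160 peaks per frame. That sounds generous, but clutter and noise compete too, and might displace the entire retina. I can't assume so. I'll check whether frames hit 160, then rerun with just that ceiling removed, looking for continuous vessels against the vitreous background.

False positions will make that picture unfit for densities. For those, I'll register by phase correlation and SVD-filter 800-frame blocks at the singular value curve's first inflection. Leftover tissue may need a 50 Hz high-pass, though I'd lower it to preserve axial flow under about 2 mm/s. Next I'll subtract the vitreous intensity standard deviation everywhere, split by flow direction, and try 3 × 3 Gaussian localization with no ceiling. Optimal assignment and a minimum of 10 consecutive frames will give me tracks.

I want quiet vitreous, two layers and sensible counts. If the retina is still missing, I'll write "not reconstructed" and investigate, starting with whether our plane crossed the rabbit's horizontal vascular band.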